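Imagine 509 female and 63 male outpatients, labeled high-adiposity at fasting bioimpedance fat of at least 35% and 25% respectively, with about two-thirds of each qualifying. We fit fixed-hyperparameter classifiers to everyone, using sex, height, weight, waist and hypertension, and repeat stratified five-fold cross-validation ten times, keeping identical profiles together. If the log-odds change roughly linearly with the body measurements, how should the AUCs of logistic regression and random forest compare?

I start with what each method needs. Logistic regression relies on approximately linear, additive log-odds and enough outcomes per coefficient. Linearity is given, and about 190 people in the smaller class is ample for five predictors. Correlation between weight and waist blurs their coefficients but hardly harms prediction. A forest earns its advantage from thresholds and interactions, and here it must approximate a smooth slope with noisy steps.

Could pooling sexes with different cutoffs give either model easy discrimination? That would require substantially different prevalences, but about two-thirds of each sex qualify, so sex alone has an AUC near 0.5. Sex still shifts the risk at a given body size, which both models can legitimately learn and the regression captures with one coefficient. Slopes might also differ by sex, but with only 63 men, the difference would need to be very large to move the pooled AUC, and the forest has little data for learning it.

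I therefore expect logistic regression to match or slightly beat random forest, by roughly 0.01 to 0.03 in AUC, a gap that may fall within sampling uncertainty. With identical profiles kept together, the comparison is fair, though it mostly describes performance in women.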